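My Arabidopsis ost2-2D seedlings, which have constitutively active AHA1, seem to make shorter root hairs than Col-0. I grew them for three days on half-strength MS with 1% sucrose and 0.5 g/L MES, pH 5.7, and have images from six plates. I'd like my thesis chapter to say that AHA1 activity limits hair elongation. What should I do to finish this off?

Hold that claim until you have repeated the comparison with more buffer. Your plates contain only about 2.5 mM MES, which an overactive pump can overwhelm. Acidic medium shortens even wild-type hairs, so your mutant may be cutting its own hairs' growth short by acidifying the agar. With pH held steadier, they could outgrow those of Col-0.

Make your present recipe again, together with a batch containing 10 mM MES, or 2.13 g/L of the monohydrate. Bring both to pH 5.7 with KOH and consider equalising potassium, since activated lines tolerate high levels poorly. Sow both genotypes on each and photograph them all on day three.

Trace a few hundred hairs per group, average by seedling, and test the genotype-by-buffer interaction. If the mutant catches up or pulls ahead at 10 mM, write that its short hairs probably reflect medium acidification. If it stays behind, check the pH around its roots before concluding anything. The concentration is only a working value, and you can raise it provided Col-0 still grows normally.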